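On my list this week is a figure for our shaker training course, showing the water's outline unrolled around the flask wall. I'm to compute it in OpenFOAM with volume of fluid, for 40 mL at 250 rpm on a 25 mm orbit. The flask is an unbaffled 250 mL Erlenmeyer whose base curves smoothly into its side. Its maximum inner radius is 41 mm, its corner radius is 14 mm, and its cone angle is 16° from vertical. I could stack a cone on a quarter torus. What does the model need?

The wall needs attention first. Stacking those shapes leaves a kink, and in OpenFOAM at exactly these conditions it lowers both crest and tail, by roughly 15 mm at the worst spot. It also adds a false shoulder, which I'd end up teaching as real. Seeing the water on the correct side of the flask wouldn't warn me.

I'll extend the arc to 90° + 16° = 106° so that it meets the cone tangentially. The join is at height 14(1 + sin 16°) = 17.9 mm and radius 41 − 14(1 − cos 16°) = 40.5 mm. That small shift removes the shoulder and most of the height error, though the tail stays slightly off.

The forcing is a rotating horizontal acceleration of (2πn)²d₀/2, with n in revolutions per second and d₀ the orbit diameter, giving 8.57 m/s². I'll use k-ω SST turbulence and a 140 µm first wall layer.

I'll trace liquid fraction 0.5 at 50–1050 µm from the wall, in 200 µm steps. A nearly level trace means film, so I'll move inward and plot the bulk outline from the tangent model.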